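Immunologists shorten peptides to isolate the stretch that T cells recognise. Yet cutting close to that core can weaken stimulation, possibly because neighbouring residues stabilise its binding to the display protein. Material that looks like packaging can contribute to an interaction, which is then underestimated without it.

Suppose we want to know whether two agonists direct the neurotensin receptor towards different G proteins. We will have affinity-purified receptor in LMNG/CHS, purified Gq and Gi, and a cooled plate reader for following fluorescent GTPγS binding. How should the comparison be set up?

Purification has already discarded some apparent packaging, and any activity it assisted may now be too faint to see. The receptor is the core and the bilayer its flank, so an agonist could falsely appear to exclude one partner. This is only a suspicion here, but mGlu5 given two ligands together loses Gs activation in this detergent and regains it in lipid, possibly because micelles distort its active states.

Since detergent can erase one coupling while sparing others, build lipid into the design. Divide the preparation between detergent and bicelles, initially 12% DMPC:CHAPSO at 2.8:1. In each, test 20 nM receptor with 100 nM of either G protein, without ligand and with each agonist titrated to saturation. Treat a response missing only in detergent as environment-dependent, and take any missing in both to cells before calling the agonist selective.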